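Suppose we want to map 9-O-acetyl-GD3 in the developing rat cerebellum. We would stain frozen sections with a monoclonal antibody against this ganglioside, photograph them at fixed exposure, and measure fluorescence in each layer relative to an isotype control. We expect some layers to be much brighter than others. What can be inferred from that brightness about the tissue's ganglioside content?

Fluorescence arises wherever antibody is retained. Assuming that the contributions add and detection is linear, we can write S = L + P + B, where S is the measured signal, L comes from the ganglioside, P comes from recognized proteins, and B is background. Assuming also that the isotype control estimates B, subtraction leaves L + P.

Reading the image as a lipid map therefore requires P to be negligible. Yet antibodies against this ganglioside detect numerous proteins on blots of human pre-B leukemia cells, including a nucleolin-containing band near 100 kDa. Similar O-acetylated sugars are the likely explanation. This does not establish a protein signal in rat sections, but it is a reason to check. Since one sum cannot determine two terms, each needs its own evidence.

1. Test for the source of L with proteins excluded. Extract lipids from matched cerebellum and try mass spectrometry or thin-layer immuno-overlay beside a standard. Avoid alkali, which removes O-acetyl groups. Any claim that the ganglioside is present rests on this step.

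2. Look for possible sources of P. Blot a tissue lysate, treat replicate strips with active or inactive 9-O-acetylesterase, and probe with the antibody and an isotype control.

3. Verify that the enzyme worked, using a 9-O-acetyl sialic acid probe such as esterase-inactive hemagglutinin-esterase Fc.

4. Interpret bands lost only with active enzyme as O-acetylated proteins that could contribute to P. Persistent or isotype-positive bands indicate other binding or background, and an empty blot makes a protein contribution less likely.

Neither test gives L/(L + P) in a section, because extraction and denaturation change what the antibody can reach. We should therefore present the images as a map of antibody reactivity, and say that the tissue contains 9-O-acetyl-GD3 only after finding it in the lipid extract.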